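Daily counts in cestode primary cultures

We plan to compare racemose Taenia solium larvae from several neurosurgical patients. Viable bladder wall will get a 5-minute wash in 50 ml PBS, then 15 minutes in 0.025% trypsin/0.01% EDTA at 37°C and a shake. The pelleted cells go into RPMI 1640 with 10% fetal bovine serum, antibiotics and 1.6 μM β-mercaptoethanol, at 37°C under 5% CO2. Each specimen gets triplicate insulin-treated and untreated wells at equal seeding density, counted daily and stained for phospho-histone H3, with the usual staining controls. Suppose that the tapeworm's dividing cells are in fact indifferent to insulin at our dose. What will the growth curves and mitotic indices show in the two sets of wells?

A dividing cell in the bladder wall experiences surgery, transport, a brief rinse and fifteen minutes of trypsin before losing its neighbours and landing in oxygen-rich medium with little reducing agent. It may pause or die, so an initial lag or fall in counts is plausible. Both sets of wells share this history, however, so it cannot create an insulin effect. It would make the comparison uninformative only if mitoses virtually disappeared.

A patient's cell clinging to the cyst could survive the same rinse, enter the pellet and stain for the conserved phospho-histone H3 epitope. To separate the curves, such cells would need to become a substantial part of the dividing population and respond to insulin beyond the stimulation already supplied by 10% serum. Most should be leukocytes that divide little here. Rare fibroblasts could matter in prolonged culture, so any late outgrowth of large, spreading cells warrants a species-specific DNA check.

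The expected result is overlapping growth curves and similar mitotic indices in treated and untreated wells from each specimen. The pairs should lag, grow or decline together, although their absolute rates may differ considerably between patients.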